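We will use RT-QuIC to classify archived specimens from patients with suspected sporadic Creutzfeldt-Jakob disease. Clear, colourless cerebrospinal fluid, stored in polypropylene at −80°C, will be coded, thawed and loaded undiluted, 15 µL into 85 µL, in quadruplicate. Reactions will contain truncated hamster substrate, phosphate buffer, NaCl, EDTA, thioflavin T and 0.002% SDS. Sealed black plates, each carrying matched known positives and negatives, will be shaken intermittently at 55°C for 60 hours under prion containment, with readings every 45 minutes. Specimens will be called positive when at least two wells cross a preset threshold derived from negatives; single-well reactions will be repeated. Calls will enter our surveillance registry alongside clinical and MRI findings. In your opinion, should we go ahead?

A threshold drawn from negatives works only if our archived specimens behave like those negatives apart from their prion seeds, so we should look first at the fluid itself. Blood can inhibit RT-QuIC, making a true case read negative while clean controls perform perfectly. Here the specimens are clear and colourless, which argues against substantial contamination, and the controls are matched. Storage could also separate specimens from controls, but seeding activity is durable at −80°C, and polypropylene is an appropriate container.

Next we can ask whether undiluted fluid overloads the reaction. Brain homogenate needs dilution to escape inhibitors, but cerebrospinal fluid contains much less inhibitory material and little seed. Using 15 µL in a final 100 µL suits this assay, and dilution could lose weak positives.

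Could the conditions make the substrate aggregate unaided? Truncated hamster protein, 0.002% SDS and shaking at 55°C all speed conversion, but together they form the established second-generation format for this fluid. Our negatives experience the same substrate, heat and 60 hours on each plate, so they should expose an unstable batch. Sealing limits evaporation, while requiring two of four wells and repeating single-well reactions guards against occasional spontaneous conversion.

Finally, we should consider what a call means. Some uncommon sporadic subtypes seed poorly, so a working positive control cannot guarantee that we detect every case. A positive also does not by itself distinguish sporadic from genetic disease. These limits would matter more if the assay alone determined diagnosis, but our calls enter the registry beside clinical and MRI findings.

The remaining risk is mainly the assay's ordinary chance of missing a few true cases, and nothing described appears to increase it. We can be fairly confident in this design and should go ahead as planned.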